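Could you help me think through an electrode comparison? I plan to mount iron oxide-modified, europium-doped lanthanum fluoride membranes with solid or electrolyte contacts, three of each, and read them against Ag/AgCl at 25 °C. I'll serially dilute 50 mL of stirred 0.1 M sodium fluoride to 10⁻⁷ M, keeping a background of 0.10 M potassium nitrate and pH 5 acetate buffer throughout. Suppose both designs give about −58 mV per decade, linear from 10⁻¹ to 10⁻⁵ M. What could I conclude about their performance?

The detail to check is the top of your calibration, where 0.1 M sodium fluoride adds appreciably to the ionic strength of the background. The membrane senses activity, so plotting against concentration assumes a constant activity coefficient. Going from an ionic strength of about 0.1 to 0.2 M lowers that coefficient from roughly 0.76 to 0.70. This shifts the highest point by about 2 mV in a span of some 230 mV, changing the fitted slope by around 0.5 mV per decade at most. Both designs experience the same shift, so it does not affect your comparison.

Your pH is also well suited to the measurement. At pH 5, only about 1.5% of the fluoride is present as HF, a constant fraction that leaves the slope unchanged, and hydroxide is far too dilute to interfere.

You could conclude that both designs give an essentially Nernstian fluoride response, at about 98% of the ideal −59.2 mV per decade, over four decades from 10⁻¹ to 10⁻⁵ M (roughly 1,900 to 0.19 mg/L). Flattening below that range is normal as a lanthanum fluoride electrode approaches its detection limit, which you can estimate from the intersection of the linear and plateau portions. Report the mean slope and standard deviation for each set of three. In sensitivity and linear range, the solid contact performs as well as the electrolyte contact under these conditions.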